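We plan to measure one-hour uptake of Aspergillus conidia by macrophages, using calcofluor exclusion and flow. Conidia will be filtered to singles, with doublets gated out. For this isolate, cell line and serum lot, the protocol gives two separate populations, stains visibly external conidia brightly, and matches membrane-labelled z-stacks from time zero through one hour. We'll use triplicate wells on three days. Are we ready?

**Best answer:** Clumping is what most people would query, but your filtering and gating cover it. The subtler issue is treating weak fluorescence as proof of entry, because stressed organisms can lose a signal for reasons of their own. Dying cells in fly larvae can look as though they never switched on a stress reporter, probably because death depletes it.

For that to mislead you, conidia would have to turn dim while still outside. They can with airway epithelial cells, where gates drawn from cell-free conidia greatly inflate uptake.

In your conditions, though, external conidia are bright, the populations separate, and the counts agree with actual position, even before uptake begins. That is exactly the validation that dye exclusion needs, and you are staying within it. Go ahead with your normal gate, and count the dim population as internalized.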